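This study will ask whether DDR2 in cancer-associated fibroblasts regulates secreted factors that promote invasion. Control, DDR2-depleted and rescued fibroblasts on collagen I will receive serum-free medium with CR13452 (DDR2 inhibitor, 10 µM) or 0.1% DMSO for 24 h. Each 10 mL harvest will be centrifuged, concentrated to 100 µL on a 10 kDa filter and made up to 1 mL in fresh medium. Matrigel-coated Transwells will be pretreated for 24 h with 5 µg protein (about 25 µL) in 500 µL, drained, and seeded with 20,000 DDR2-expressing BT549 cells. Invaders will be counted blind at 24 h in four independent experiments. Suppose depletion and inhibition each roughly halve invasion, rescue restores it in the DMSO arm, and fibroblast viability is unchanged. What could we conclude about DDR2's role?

The tumour cells never meet the fibroblasts, so differences in invasion must come from something transferred in the conditioned medium. Because BT549 cells express DDR2, we should consider whether that could be leftover inhibitor acting on them directly.

The filter concentrates proteins but lets free inhibitor pass, so the 100 µL retentate will still contain about 10 µM. Making it up to 1 mL gives 1 µM, and adding 25 µL to a final 500 µL gives roughly 50 nM, which is 200-fold below the treatment dose. That medium is then drained before the cells arrive. If roughly a tenth or less remains, they will encounter only a few nanomolar. To matter, the compound would have to be strongly retained by protein or Matrigel and remain effective at a tiny fraction of its working dose, which is unlikely. Moreover, the depleted and rescued fibroblasts in the DMSO arm never encounter the drug, so carryover cannot explain their results.

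The remaining comparisons support one another. Rescue ties the effect of depletion to DDR2 itself, and inhibition gives a similar result by an independent route. Unchanged viability and equal protein loading argue against dying fibroblasts or simply less total protein, and point to a change in the composition or activity of what is released. Blind counts across four independent experiments are a reasonable basis for detecting a twofold difference.

Since the medium is applied before seeding, the active material presumably binds to or modifies the Matrigel, although this experiment will not identify the factors or distinguish those mechanisms.

We would conclude that DDR2 in these fibroblasts regulates secreted factors, retained by a 10 kDa filter, that promote BT549 invasion through Matrigel. Losing or inhibiting fibroblast DDR2 changes that output enough to reduce invasion by about half.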